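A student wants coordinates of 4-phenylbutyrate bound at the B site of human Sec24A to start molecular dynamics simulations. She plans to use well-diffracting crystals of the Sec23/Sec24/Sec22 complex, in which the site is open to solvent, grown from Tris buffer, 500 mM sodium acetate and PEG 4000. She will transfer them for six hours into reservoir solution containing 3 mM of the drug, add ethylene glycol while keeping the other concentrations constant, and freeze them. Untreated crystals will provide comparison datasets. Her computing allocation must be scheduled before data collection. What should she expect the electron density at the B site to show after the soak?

Access should not be limiting. A molecule this small can diffuse through the solvent channels of a typical crystal in minutes, so six hours is ample for an open site. Keeping the drug in the cryoprotectant prevents washout, and good diffraction should reveal a well-occupied ligand.

Occupancy depends on what else can bind. The Sec24 B site recognises carboxylates on cargo export signals through a basic pocket containing arginines. Phenylbutyrate would be expected to anchor there through its own carboxylate, with the chain and ring adding modest hydrophobic contacts. Acetate offers the same anchoring group, and at 500 mM it outnumbers the drug about 170 to one. The high ionic strength should further weaken electrostatic attraction.

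A ligand this simple is likely to bind weakly, around the millimolar range. For illustration, a dissociation constant of 1 mM would give 75% occupancy without competition. If acetate bound with a constant of 50 mM, drug occupancy would fall to about 20%, with acetate filling about 70% of sites. These constants are assumptions, but the drug would need to bind well over 170 times more tightly than acetate to dominate, which is a lot to ask of its small hydrophobic portion.

She should therefore expect, more likely than not, a compact acetate-sized feature beside the arginines, with weak or absent density for the chain and phenyl ring. Untreated crystals would show much the same feature, leaving a nearly flat difference map. Building the drug into that density would give unreliable starting coordinates.

The better plan is to exchange the crystals stepwise into an acetate-free stabilising solution, for example with sodium chloride substituted, and soak with the drug at tens of millimolar, maintaining both changes through freezing. The computing allocation should be scheduled late enough to allow a repeat soak and confirmation of ring density.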